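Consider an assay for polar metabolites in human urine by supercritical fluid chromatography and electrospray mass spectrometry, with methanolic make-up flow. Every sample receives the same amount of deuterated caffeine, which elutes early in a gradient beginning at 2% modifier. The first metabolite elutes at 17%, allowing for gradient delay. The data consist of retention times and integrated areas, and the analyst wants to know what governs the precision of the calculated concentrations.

A peak's area is proportional to the amount injected multiplied by the ion yield while it elutes. Concentration is calculated from the ratio of two areas, so for independent errors the relative standard deviations combine as

RSD(ratio) ≈ √(RSD(analyte)² + RSD(standard)²).

The larger term dominates. If the standard is three times as noisy as the analyte, the ratio is √10, or about 3.2, times as noisy.

Now consider what determines the standard's term. In mostly CO2, the spray can pulse despite make-up flow, changing ion yield between injections. Later metabolites do not share these fluctuations, so division cannot cancel them. Retention is determined upstream in the column and can remain steady throughout.

It follows that starting low to retain caffeine can spoil every result. The start should be as high as the analytes comfortably permit, a few points below 17%, or about 13%.

This argument does not predict the gain, and experimental support is limited. Compare all three RSDs using six spiked urine injections per start, and confirm resolution. If caffeine joins the solvent front, substitute a labelled standard eluting among the metabolites.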